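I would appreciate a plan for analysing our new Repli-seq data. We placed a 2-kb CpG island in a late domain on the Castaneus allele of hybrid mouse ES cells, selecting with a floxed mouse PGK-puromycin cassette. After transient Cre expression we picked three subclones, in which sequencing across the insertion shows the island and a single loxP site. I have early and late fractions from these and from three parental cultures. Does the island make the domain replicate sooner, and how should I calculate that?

You can compare these subclones directly with the parent. A marker complicates this experiment when it is still at the locus during the measurement, because mouse PGK driving even a short resistance gene can move a late domain earlier. Your sequencing shows that Cre removed the cassette before you collected the cells. The promoter used for selection therefore gives you no reason to rebuild anything.

1. Align the reads with a method that accounts for strain variants, remove duplicates, and assign informative reads to their parental alleles.

2. Count early and late reads for each allele in 50-kb bins. Normalize for library size, and exclude poorly covered bins using the same rule for all samples.

3. Calculate timing as log2(early/late), so that larger values mean earlier replication.

4. In each sample, subtract the other homolog's value from the Castaneus value. Then calculate the advance as that difference in the edited cells minus the mean difference in parental cells. This second subtraction matters most, because the homologs may have differed before you edited them.

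5. Test individual bins, correcting for multiple comparisons, and also test the average across the domain. Set the domain boundaries from the parental profile. Use subclones and cultures as replicates, since neighbouring bins are not independent, and state whether the subclones came from one targeted clone.

6. Plot each subclone separately, with a few megabases on either side. A convincing advance covers adjacent bins around the insertion and appears in all three.

If the advance exceeds replicate variation, report that the insertion makes the domain replicate earlier, and mention the remaining loxP site when describing the allele. If you see no change and the domain is very late, use multi-fraction Repli-seq before concluding that the island does nothing, because two fractions can miss a small shift there.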